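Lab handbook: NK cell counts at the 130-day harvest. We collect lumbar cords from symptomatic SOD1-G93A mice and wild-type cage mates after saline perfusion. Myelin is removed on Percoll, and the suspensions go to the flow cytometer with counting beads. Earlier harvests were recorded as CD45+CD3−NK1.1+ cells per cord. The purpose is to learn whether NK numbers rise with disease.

1. Stain for viability, CD45, CD3, NK1.1, CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a. The older gate cannot establish a lymphoid increase, because myeloid cells in diseased cord can also bear NK1.1.
2. Block Fc receptors, but do not treat this as proof of identity. Microglia turn up Klrb1c, the NK1.1 gene, so their staining is probably real.
3. Before viewing NK1.1, set apart CD45-intermediate CX3CR1+ microglia and CD45-high cells expressing CX3CR1 or F4/80. This is the essential step, since bright CD45 alone admits macrophages.
4. Keep the remaining CD11b+ cells, because they include mature NK cells.
5. Record nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells as NK cells. Check CD49a, because type 1 innate lymphoid cells share several markers.
6. Multiply each compartment's count by its NK1.1+ fraction, judged against its own background. Comparing these numbers between genotypes locates the increase.
7. Verify your first cohort with NKp46 staining of cord and spleen sections and Klrb1c measurement in sorted microglia. Published findings are mixed, and our colony may differ.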